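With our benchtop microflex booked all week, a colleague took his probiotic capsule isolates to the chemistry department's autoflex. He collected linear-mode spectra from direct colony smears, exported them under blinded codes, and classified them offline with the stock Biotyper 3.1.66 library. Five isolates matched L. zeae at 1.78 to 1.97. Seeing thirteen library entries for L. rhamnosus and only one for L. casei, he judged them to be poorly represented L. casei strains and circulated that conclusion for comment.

He should screen all five for L. rhamnosus before pursuing L. casei. Although the spectrometer changed, he still compared direct smears of supplement organisms with the same references, and weak L. zeae calls in that setting usually point to L. rhamnosus. Counting entries cannot exclude it, because even thirteen spectra may represent a particular commercial strain or smear badly.

After inspecting the rankings and respotting with 70% formic acid, he should run an L. rhamnosus PCR known not to amplify L. zeae or L. casei. Those two species and L. paracasei serve as negative controls, with authentic L. rhamnosus as the positive.

A positive isolate needs a second, independent assay. A negative one, provided its DNA amplifies, goes on to L. casei and L. paracasei assays and then to housekeeping gene or genome sequencing. He can then break the codes and compare the identities with the labels.

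The pattern has not been established across laboratories or instruments, so he should withdraw the L. casei names now and assign new ones only after confirmation.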